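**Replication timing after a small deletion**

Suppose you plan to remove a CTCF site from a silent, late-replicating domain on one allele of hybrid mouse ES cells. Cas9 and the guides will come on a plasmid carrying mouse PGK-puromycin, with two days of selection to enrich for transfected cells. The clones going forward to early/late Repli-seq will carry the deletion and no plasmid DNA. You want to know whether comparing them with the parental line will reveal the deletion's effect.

A Repli-seq profile reflects everything that an edit leaves at a locus, including any selectable marker. In mouse ES cells, a short integrated mouse PGK cassette can advance the late Ptn domain, where the human PGK equivalent causes no detectable shift. Retained markers therefore call for a short, terminated human PGK unit and a cassette-only control, since the ranking may vary by site or construct and human PGK can advance timing when driving a long gene.

Here the clones contain no plasmid DNA. The marker never becomes part of the domain, so the ordinary parental comparison is right.

1. Transfect and select with the existing plasmid. Mouse PGK is only providing a brief period of resistance, and changing it would gain nothing.
2. Expand and genotype clones as usual, recording which homolog carries the deletion. Take two independent clones forward so that a quirk of one isn't mistaken for an effect of the edit.
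3. Grow the clones and parental cells side by side, in replicate. This limits culture differences and shows how much the measurement varies.
4. Pulse with BrdU, sort early and late S-phase cells, and sequence the labeled DNA from each fraction. Their relative coverage reports when each region replicates.
5. Assign reads to homologs using strain variants, normalize for library size, and calculate log2(early/late) in 50-kb windows. Separating the alleles keeps the intact copy from diluting a change.
6. Subtract the intact homolog's value from the edited homolog's value, then subtract the same difference in parental cells. This removes natural timing differences between homologs.
7. Add multi-fraction Repli-seq if the domain is very late and a small shift would matter, because two fractions can miss it.

Keep the plasmid as it is. If both clones shift in the same direction beyond replicate variation, attribute the change to the deletion.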